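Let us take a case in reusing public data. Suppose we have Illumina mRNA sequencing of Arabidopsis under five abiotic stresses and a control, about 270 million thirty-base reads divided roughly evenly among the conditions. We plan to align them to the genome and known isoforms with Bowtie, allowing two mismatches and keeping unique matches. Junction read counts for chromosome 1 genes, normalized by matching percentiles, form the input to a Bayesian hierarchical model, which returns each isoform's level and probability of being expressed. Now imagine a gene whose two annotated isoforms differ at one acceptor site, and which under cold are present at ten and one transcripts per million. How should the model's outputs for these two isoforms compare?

Let's imagine that the alignment rates look healthy and the normalized distributions match, yet the model calls a real isoform absent. Working backwards, we reach something neither check measures, which is how many reads distinguish these two isoforms. Our input is junction counts, so that evidence comes from just one junction in each.

We have about 45 million reads for cold. If we take an average transcript as roughly 1,500 bases, one transcript per million yields about 45 divided by 1,500, or 0.03 reads per starting position. A thirty-base read needs a few bases on each side of the junction, leaving roughly 20 to 25 useful positions. Allowing for alignment losses, we expect roughly five reads for the major isoform's junction and half a read for the minor one's.

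With a mean of 0.5, we see no reads about 60% of the time. Even doubling our estimate leaves a 37% chance of zero. We would need a mean of three, about six times our depth, to see even one read 95% of the time, and far more to measure a ratio. Shared junctions help us estimate the gene's total but cannot divide it between isoforms, and percentile matching adds no information. Closely spaced acceptors could lose further reads to ambiguous alignment, but the shortage exists even with perfect mapping.

So we should expect the major isoform usually to be called expressed, with a noisy level, while the minor one most likely gets a low or inconclusive probability and a level near zero or set largely by the prior. A chance read or two could instead exaggerate its share. We won't reliably recover ten to one, and we cannot read a low probability as absence under cold. We should flag this gene as insufficiently covered and measure the ratio by isoform-specific RT-qPCR or targeted sequencing.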